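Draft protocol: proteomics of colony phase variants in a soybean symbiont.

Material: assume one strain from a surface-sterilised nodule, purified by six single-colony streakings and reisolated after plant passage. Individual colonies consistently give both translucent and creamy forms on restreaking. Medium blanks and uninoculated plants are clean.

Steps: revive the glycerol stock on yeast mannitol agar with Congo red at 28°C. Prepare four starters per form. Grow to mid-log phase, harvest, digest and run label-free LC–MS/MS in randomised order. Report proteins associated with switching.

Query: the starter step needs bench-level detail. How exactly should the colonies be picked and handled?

What lands on the loop when I pick one of these colonies? Soybean rhizobia make sticky exopolysaccharide on mannitol, so a colony can grow from a clump, and streaking may carry two organisms together through all six rounds. Both could also pass through a nodule. Clean blanks and control plants exclude outside contamination, but say nothing about a companion already in the stock.

True switching is possible, yet colonies consistently yielding both forms is also what mixed clumps would produce. Broth would then favour one partner, and a search against one proteome could present changing proportions as regulation. I cannot say a mixture is more likely than switching, but the risk is enough to determine how I pick.

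I would touch the edge of a young, isolated colony of each form and suspend it in 1 mL of sterile saline with about 0.05% Tween 80. I would vortex with sterile glass beads for one to two minutes, pellet, wash away the slime and resuspend, repeating until phase contrast shows essentially single cells. Then I would spread tenfold dilutions on the Congo red agar and incubate at 28°C for up to two weeks so slow growers appear.

From sparse plates, I would pick four separate colonies per form, each into 5 mL of yeast mannitol broth, and shake at 28°C. Plating a dispersed sample at mid-log harvest records what each culture actually contained.

Before paying for proteomics, I would sequence the genomes of both dispersed forms, since 16S can miss distinct bradyrhizobia. If they breed true and are different organisms, there is no switching to report. If they are the same strain and still interconvert, proceed. Either way, start from dispersed, dilution-plated cells rather than direct picks from the revival streak.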